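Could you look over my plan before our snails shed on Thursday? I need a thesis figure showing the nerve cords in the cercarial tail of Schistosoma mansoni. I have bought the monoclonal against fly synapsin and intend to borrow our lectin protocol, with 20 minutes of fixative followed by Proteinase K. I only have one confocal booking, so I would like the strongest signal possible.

Leave out the Proteinase K, because it impairs synapsin staining, probably by destroying what the antibody recognizes. On Thursday, fix in 4% formaldehyde for a full 2 hours, rinse, and permeabilize with 1% SDS in PBS for 20 minutes. Then rinse, block and stain.

If the two tail cords are faint, do not bring the enzyme back to improve penetration. Even a short digest often eliminates neural tubulin labeling as well, while flame cells still shine, so a bright specimen can have lost exactly the signal your figure needs.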